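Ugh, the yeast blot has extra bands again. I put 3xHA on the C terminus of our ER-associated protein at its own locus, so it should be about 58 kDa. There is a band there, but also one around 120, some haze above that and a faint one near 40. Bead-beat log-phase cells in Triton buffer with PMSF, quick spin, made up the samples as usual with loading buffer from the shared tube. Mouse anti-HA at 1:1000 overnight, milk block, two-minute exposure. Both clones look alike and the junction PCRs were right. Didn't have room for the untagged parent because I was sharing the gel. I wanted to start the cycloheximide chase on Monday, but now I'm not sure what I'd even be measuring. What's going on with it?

The 58 kDa band is probably your protein, and the 120 plus haze is most likely dimer and aggregate formed during sample preparation. If "as usual" means boiling, that's my first suspect, since ER membrane proteins often clump at 95 °C. Next is exhausted reductant in the shared buffer. Ubiquitination or glycosylation could also contribute haze. The faint 40 is probably a C-terminal fragment, as PMSF alone misses several yeast proteases, though either extra band could be anti-HA background.

You can test this on one gel before Monday. Make lysate with a full inhibitor cocktail and split it four ways: shared buffer or fresh buffer with 100 mM DTT, each at 95 °C for 5 minutes or 37 °C for 20. Include the untagged parent.

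If the upper bands collapse at 37 °C, it was heat, and if fresh DTT does it, disulfides. Anything in the parent is background. If tag-specific haze survives, try Endo H to check for glycans.

For the chase, I'd TCA-precipitate equal ODs at each time point, bead-beat, and dissolve in buffered 8 M urea, 5% SDS and fresh DTT at 37 °C. That stops proteolysis immediately, so give it a test lane too. Once the specific signal is mostly at 58, go ahead and quantify that against total protein. If the 120 persists, measure it as well, so a shift upwards isn't mistaken for degradation.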